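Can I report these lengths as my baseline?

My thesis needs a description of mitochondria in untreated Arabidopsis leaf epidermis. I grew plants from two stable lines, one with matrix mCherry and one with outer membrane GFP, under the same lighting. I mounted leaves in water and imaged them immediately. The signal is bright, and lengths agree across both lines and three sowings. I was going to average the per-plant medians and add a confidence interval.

Yes, report them as your baseline, using the summary you propose.

Consistent lengths can mislead when all the tissue has been stained with MitoTracker Red. That dye can make Arabidopsis mitochondria appear more elongated, and the shift would recur in every sowing. Your fluorescence comes from proteins the plants make themselves, and the leaves went straight into water, so there is no staining effect to investigate. The agreement between matrix and outer membrane labels also addresses the usual concern that a particular reporter alters shape.

Take the median for each plant, then calculate the mean of those medians for each line. A 95% confidence interval is the mean ± t × s / √n, where s is the standard deviation of the medians, n is the number of plants, and t is the critical value with n − 1 degrees of freedom. Plot the individual plants so readers can see the spread.

In your methods, give the constructs, leaf age, lighting and segmentation settings, and specify that the values describe epidermal cells under those conditions.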